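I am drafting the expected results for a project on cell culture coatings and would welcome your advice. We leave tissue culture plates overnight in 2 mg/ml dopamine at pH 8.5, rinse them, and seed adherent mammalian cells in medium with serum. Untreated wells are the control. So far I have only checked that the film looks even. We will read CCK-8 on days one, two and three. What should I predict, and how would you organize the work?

A CCK-8 reading is the product of how many cells are present and how active each one is. Polydopamine helps cells attach, but contact with it can slow their division. Since your plastic already supports growth, the head start is soon lost. Predict a signal above the control for about 12 hours and below it over 24–72 hours, with fewer cells that are each normally active. Serum does not prevent this, and harmless free polydopamine does not rule it out.

I would proceed as follows.

1. Add a 6-hour reading, since your schedule would miss the early advantage.
2. Seed no more than about 4,000 cells per well in 96-well plates.
3. Subtract matching cell-free blanks, and divide each coated reading by its control from the same hour.
4. Estimate cell number from DNA and calculate signal per cell. If that holds steady, the deficit reflects cell number.
5. Confirm slower division with EdU before considering toxicity.

Laboratories disagree about this effect, so run a pilot to check its direction and size in your cells.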